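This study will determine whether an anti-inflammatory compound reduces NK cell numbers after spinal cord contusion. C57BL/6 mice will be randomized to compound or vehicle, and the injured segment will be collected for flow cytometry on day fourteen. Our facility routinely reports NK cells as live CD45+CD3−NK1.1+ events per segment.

The primary endpoint will be CD3−NK1.1+NKp46+CD49b+ cells, counted after excluding microglia and macrophages using CD45, CX3CR1 and F4/80. These myeloid populations can themselves express NK1.1 in an ALS model, so a compound acting only on them could appear to reduce NK cells under the routine gate.

Because published findings are inconsistent and may not extend to contusion, we will measure NK1.1 against each compartment's background and assay Klrb1c in sorted myeloid cells. Any reduction confined to those compartments will be reported as a myeloid effect.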